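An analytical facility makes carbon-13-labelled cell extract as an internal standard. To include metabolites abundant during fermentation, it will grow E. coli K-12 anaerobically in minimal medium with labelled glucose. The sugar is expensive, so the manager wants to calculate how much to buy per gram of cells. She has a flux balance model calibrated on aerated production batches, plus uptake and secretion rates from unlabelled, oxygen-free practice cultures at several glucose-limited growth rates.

**1. Why would simply turning off oxygen inflate the order?**

The model would retain its aerobic ATP maintenance, a fitted remainder that probably reflects overestimated respiratory efficiency in part. Growth-associated and non-growth-associated costs together run to about 70 mmol/gDW/h in fast aerobic cultures. Anaerobically they total about 20, changing little with growth rate. At fast growth, the model would ferment extra glucose to meet a demand the cells do not have.

**2. How should she calculate the amount?**

With oxygen closed, she fixes each practice culture's growth and succinate rates, then finds the maintenance flux that makes minimum glucose uptake match observation. She fits a fresh line to those fluxes against growth rate. Its intercept replaces the maintenance reaction's lower bound, and its slope replaces the ATP hydrolysis term in the biomass reaction. Minimum glucose uptake divided by her intended growth rate then gives mmol glucose per gram of dry cells.

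**3. What should she verify before buying?**

Evidence across labs is mixed, so she should confirm that the revised model predicts acetate, ethanol and formate rates left out of the fitting.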